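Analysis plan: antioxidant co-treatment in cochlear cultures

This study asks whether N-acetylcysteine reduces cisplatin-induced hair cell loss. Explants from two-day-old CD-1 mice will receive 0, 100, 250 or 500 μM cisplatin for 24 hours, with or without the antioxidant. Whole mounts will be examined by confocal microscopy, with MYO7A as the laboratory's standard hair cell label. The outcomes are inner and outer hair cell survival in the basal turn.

A quick MYO7A count could report near-total killing at 500 μM when almost every hair cell remains, and could credit the antioxidant with rescue for merely preserving staining. Cisplatin can deplete this marker reversibly, probably by inhibiting translation. The primary endpoint will therefore be a structural count that does not require MYO7A positivity.

1. All explants will be labeled with phalloidin, a nuclear dye, and antibodies to MYO7A and cleaved caspase-3.

2. Stacks will extend from the stereocilia through the supporting cell nuclei. Settings will be constant for intensity measurements, and an extra high-gain MYO7A scan will locate faint cell bodies.

3. A bundle or cuticular plate above an intact nucleus will be scored as present. Vacant positions will be scored as missing, and cells with nuclear fragmentation or cleaved caspase-3 as dying. Dimness will decide nothing, because it occurs in preserved cells and also precedes death at moderate doses.

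4. Orthogonal views will assign each nucleus and caspase signal to its layer, so that supporting cell apoptosis is not attributed to hair cells.

5. Counts will be expressed per 100 μm of matched basal regions. MYO7A intensity will be reported separately and used for normalization only if shown to be stable.

6. Structural and marker counts will be compared in every arm. They should agree in controls, and a marker deficit after treatment will be read as lost staining. The 100 μM cisplatin-only arm will be the positive control for death.

7. Parallel explants will undergo a 24-hour washout. At 500 μM, we expect largely restored MYO7A, normal nuclei and steady structural counts. Antioxidant protection will be reassessed then, since an early benefit can disappear.

These expectations rest on sparse evidence, which steps 6 and 7 will check in our cultures. Conclusions will not extend to function, long-term survival or adult ears. Preservation at 500 μM will not imply clinical benefit, as supporting cells die and patient plasma levels are only about 0.6–20 μM.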